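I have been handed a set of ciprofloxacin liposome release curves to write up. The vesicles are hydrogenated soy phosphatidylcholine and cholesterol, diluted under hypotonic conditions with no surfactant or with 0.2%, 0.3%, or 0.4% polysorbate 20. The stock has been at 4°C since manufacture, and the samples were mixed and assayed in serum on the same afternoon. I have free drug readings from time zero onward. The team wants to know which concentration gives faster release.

Is there any reason to distrust the ordinary reading of these curves? There would be if the samples had been frozen. Then I could not count on sucrose to protect them, since polysorbate 80 agglomerates such liposomes on freezing even though polysorbate 20 and Brij 30 do not. I would also expect a compatible surfactant mainly to add a burst, with the crystallized drug inside leaving at about half the unfrozen rate.

But this stock has only been refrigerated, and the mixtures went straight into the assay. Nothing was frozen, so neither concern applies. Polysorbate 20 at these levels under hypotonic conditions is a suitable way to speed release throughout, and I can take a steeper curve at face value. I need no freezing screen or microscopy for crystals.

I will plot each curve against the surfactant-free sample and make the usual baseline correction, 100 × (Rt − R0)/(100 − R0), where R is percent free drug at time t or zero. Then I will rank the concentrations, show the spread between replicates, and send the team the result.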